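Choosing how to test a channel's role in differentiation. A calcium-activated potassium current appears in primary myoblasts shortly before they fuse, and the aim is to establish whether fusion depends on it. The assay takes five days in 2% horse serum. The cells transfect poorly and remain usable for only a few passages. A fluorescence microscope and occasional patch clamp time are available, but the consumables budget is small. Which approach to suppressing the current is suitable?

I would use pharmacological blockers, ideally two structurally unrelated ones against the same channel. They are cheap, reach every cell and cost no passages, whereas siRNA would deliver poorly and selecting knockout clones would exhaust the culture.

Spend the first patch session identifying the current, with about 1 µM free calcium in the pipette. Try 1 µM TRAM-34 for KCa3.1, 100 nM apamin for SK and 1 µM paxilline for BK. Suitable second blockers are 100 nM senicapoc, 100 nM UCL 1684 and 100 nM iberiotoxin, respectively. Avoid TEA, charybdotoxin and clotrimazole, which are too unselective for this question.

Use the next session to set doses. Serum can bind small molecules and degrade peptides, and some blockers weaken within minutes even in serum-free medium. Test the saline dose and higher ones after 15 minutes in differentiation medium at 37°C and after 24 hours on cells, against drug-free medium. Keep the saline dose if it still blocks strongly. Raising it risks hitting other channels, so the second blocker matters more. Without verified block in medium, unchanged fusion is inconclusive.

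Add blocker at the switch to horse serum, using three concentrations spanning about tenfold around the dose effective in medium. Replace medium and drug daily, with matched DMSO at 0.1% or less.

On day five, stain with DAPI and for myosin heavy chain (MF20 is inexpensive). Score the fraction of nuclei in positive cells containing at least three nuclei, blinded, in triplicate wells from three independent preparations. Count total nuclei too, because lower density alone reduces fusion. Myogenin staining helps distinguish failed differentiation from failed fusion, as does adding blocker only once the current appears. Recovery after washout argues against toxicity. A 96-well format keeps costs down, and freezing plenty of early-passage vials keeps the repeats comparable.

If the blockers disagree, or you need to identify the gene, lentiviral shRNA is the best next step. Use two hairpins and a non-targeting control, transduce early, work with pooled cells and confirm loss of current by patching. Otherwise, two blockers that reduce fusion at concentrations that suppress the current in medium make a good case for dependence.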